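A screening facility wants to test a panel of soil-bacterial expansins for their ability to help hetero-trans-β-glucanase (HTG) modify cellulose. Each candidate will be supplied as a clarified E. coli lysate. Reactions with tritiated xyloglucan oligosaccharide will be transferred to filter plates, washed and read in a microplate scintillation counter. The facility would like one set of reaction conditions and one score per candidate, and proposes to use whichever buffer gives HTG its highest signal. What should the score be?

Begin with what contributes to a well's reading. Some label remains without any grafting, giving a background B. The rest reflects HTG's own activity H, modified by the lysate, L, and by the expansin, E. Assume for this derivation that those effects multiply and that L is the same in matched lysates. Any term may depend on pH.

A candidate well then reads X = B + H × L × E. A matched empty-vector well reads C = B + H × L, and inactive-HTG blanks supply B. It follows that the score is

E = (X − B)/(C − B).

Using buffer as the denominator would give L × E, crediting the candidate with the effects of host material and glycerol.

Notice that H cancels. Choosing the pH with the largest H gives plenty of counts but does not ensure that E differs from 1. How E varies is a matter of observation and cannot be derived from this algebra. For *Bacillus subtilis* EXLX1 in lysate with recombinant *Equisetum* HTG, on paper and stem celluloses, it is highest at pH 4.5, moderate at 6–6.8, and near 1 at HTG's optimum of 5.5. The cause is unknown. Other expansins may behave differently, but a screen run only at 5.5 risks rejecting active ones, so pH must be checked first.

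1. Arrange triplicates of the candidates, matched empty-vector lysate and buffer at pH 4.5, 5.5 and 6, with inactive-HTG blanks. Include EXLX1 as a reference.
2. Verify each pH in a scaled-up mock reaction, since phosphate in the samples shifts it.
3. Add bovine serum albumin to all wells to control for general protein effects.
4. Incubate sealed within HTG's linear range, stop with formic acid, wash away ungrafted label and count.
5. Calculate E separately at each pH.

Run the routine screen at the pH where candidates most clearly exceed the empty-vector control, and advance those whose scores are reproducibly above 1.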